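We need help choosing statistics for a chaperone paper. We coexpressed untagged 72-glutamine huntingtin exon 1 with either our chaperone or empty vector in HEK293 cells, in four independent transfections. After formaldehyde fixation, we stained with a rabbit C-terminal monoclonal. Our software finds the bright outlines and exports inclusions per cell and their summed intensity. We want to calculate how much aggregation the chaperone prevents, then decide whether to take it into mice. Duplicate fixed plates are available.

Stain the duplicate plates before running any test. Your numbers describe inclusions that display one epitope. A chaperone that changed the availability of that epitope could appear to prevent aggregation, and there is no established correction for what a single clone misses.

Begin by verifying the binding site. Antibodies to the C-terminus or the mixed part of the proline-rich domain generally give outlines plus diffuse staining. You need a partner against the uninterrupted prolines, which can reveal interiors, though it will show little diffuse protein and overlook some inclusions itself. One against the N-terminal helix's hydrophobic face would label inclusions too faintly.

Audition several partners on a few wells. Clones that work on shorter glutamine tracts may perform badly at your length, so don't stop at one blank result.

Next comes the part that matters most. Label both conditions with your rabbit antibody and the best non-rabbit partner together, alongside untransfected wells. Avoid retrieval, because it may shift the staining differences you need to see.

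Have the software accept objects from either channel, counting overlaps once. From profiles across their centers, assign ringed, filled or unlabeled status per antibody. Outlines filled by the partner suggest regional differences in epitope availability and speak against wholesale antibody exclusion. If everything remains outlined, you cannot distinguish failed entry from masked or missing epitopes, and adding GFP would only establish that protein is present.

Now calculate the chaperone-to-vector ratio of inclusions per cell for each transfection, and put a confidence interval on the four log ratios. Do this for each channel and the combined count. A reduction in all three supports going further. A reduction confined to the rabbit channel suggests altered labeling. Without a partner, claim only a change in rim-positive objects, with the clone dependence stated.

Drop summed intensity as a measure of aggregate mass or fold, since two-armed binding probably boosts signal on crowded epitopes. Finally, the evidence behind these patterns is largely qualitative and their cause and link to toxicity are unknown, so assess cell health separately before committing mice.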